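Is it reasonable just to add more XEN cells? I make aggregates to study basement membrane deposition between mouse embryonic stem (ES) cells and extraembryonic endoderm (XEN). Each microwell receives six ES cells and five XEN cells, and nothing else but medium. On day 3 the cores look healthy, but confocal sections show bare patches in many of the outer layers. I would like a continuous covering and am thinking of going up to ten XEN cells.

Yes, go ahead. Extra XEN can cause trouble when trophoblast stem cells also need to reach the ES cluster, because XEN binds it more strongly and can shut them out. Your wells contain only ES and XEN, so there is no competing partner to exclude, and enclosing ES is exactly what you want.

Seed ten alongside your present five, keeping ES at six, and score layer continuity on day 3. Seeding results vary between labs, so check in those sections that the gaps close and the coat remains one cell thick.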